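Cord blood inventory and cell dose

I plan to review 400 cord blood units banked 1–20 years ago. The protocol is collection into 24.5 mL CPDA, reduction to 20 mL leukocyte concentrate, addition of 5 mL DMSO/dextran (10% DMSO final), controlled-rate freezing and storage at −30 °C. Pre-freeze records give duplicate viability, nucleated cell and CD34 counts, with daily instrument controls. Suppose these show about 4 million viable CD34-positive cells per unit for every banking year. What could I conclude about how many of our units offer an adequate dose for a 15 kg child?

DMSO and controlled cooling protect cells during freezing, but keeping them alive for years requires storage below roughly −130 °C, where the concentrated solution between the ice crystals has become a glass. At −30 °C that solution is still liquid. Ice recrystallizes, the cells sit in concentrated salts and DMSO, and progenitor function is lost on a timescale of roughly weeks to months.

Your records therefore establish only what went into the freezer. Four million CD34-positive cells would give a 15 kg child about 2.7 × 10⁵ per kg, above the usual minimum of roughly 1.5–2 × 10⁵. Could losses in storage use up that margin? In liquid nitrogen they would be little concern, even over 20 years. At −30 °C, a loss of about 25–45% would be enough, and I would expect far more, even in your youngest units. Duplicate counts and steady values across banking years cannot reveal this, because every measurement preceded storage.

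If the temperature is correct, you should count none of the 400 units as offering an adequate dose on this evidence, and probably few or none do. Check the freezer logs first, in case −30 °C is a recording error or an intermediate step before transfer to nitrogen. If it is confirmed, withhold the units from clinical release and test thawed samples, starting with the newest, for viable CD34 recovery and colony formation.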